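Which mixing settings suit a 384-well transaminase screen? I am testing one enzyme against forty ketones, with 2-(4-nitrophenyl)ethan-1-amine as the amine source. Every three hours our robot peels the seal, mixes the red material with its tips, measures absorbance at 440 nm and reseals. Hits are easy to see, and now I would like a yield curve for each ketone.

Drop the peeling and tip mixing altogether. Resuspended precipitate is opaque, so it can flag hits but cannot give dependable yields. Apply one optically clear adhesive film and shake the plate with that film facing down. The adhesive captures the red material in a see-through layer suitable for absorbance measurements. Flip the plate upright for every read, measure through the film, and flip it back. Any seal you peel takes your signal with it. Treat 384 wells as unvalidated: confirm that liquid actually reaches the adhesive, that nothing leaks, and that standards respond linearly.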